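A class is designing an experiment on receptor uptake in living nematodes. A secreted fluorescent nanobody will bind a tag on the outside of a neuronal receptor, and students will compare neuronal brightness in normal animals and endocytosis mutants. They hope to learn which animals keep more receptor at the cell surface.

Question 1. Must defective uptake increase brightness?

No. For DMA-1 in C. elegans PVD neurons, chronic AP-2 loss decreases it. Check for this with other receptors.

Question 2. What does the fluorescence represent?

It marks receptor that is or once was exposed. Losing a dominant internal pool probably explains the DMA-1 dimming, but less expression, delivery or nanobody might also do so.

Question 3. How should the class measure what is outside now?

Use a surface-restricted assay. Label and wash intact, isolated cells at 4°C, then measure them without warming.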